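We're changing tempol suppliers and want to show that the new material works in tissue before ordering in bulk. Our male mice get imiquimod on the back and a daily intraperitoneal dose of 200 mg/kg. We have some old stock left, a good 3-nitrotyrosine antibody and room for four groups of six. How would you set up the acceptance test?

Your treatment arrives in pulses, so you must decide where between pulses to look. A response can be large at first and then leak away, leaving a late observer with little to measure. Yeast researchers meet this when they switch on a foreign polymerase to probe silenced DNA. Protection is striking at two hours but modest after prolonged exposure, perhaps because the enzyme slips through brief openings.

For you, the perishable response is the fall in nitrated protein. Sample after it has passed and both stocks will resemble vehicle, so you might turn down perfectly good material. In this model, the blot keeps no lasting record of protection. The signal is down within 30 minutes of tempol and has rebounded by 24 hours, although daily treatment still eases the disease. Why it rebounds hasn't been established.

Use healthy mice and three diseased groups, given vehicle, old stock or new stock. Space the final injections so that every mouse is euthanised 30 minutes after dosing, at the same interval since its cream. Snap-freeze the skin, homogenise in 2% SDS with protease inhibitors, and load about 50 µg. Quantify whole lanes against GAPDH. Accept the new stock if disease raises the signal and both stocks lower it comparably at 30 minutes.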